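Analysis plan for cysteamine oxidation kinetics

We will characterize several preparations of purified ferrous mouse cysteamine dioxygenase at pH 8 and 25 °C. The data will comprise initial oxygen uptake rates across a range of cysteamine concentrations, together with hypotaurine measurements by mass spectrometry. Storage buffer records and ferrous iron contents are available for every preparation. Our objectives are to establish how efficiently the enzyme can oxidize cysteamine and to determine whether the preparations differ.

Final glycerol concentration, including carryover from stocks, will be the primary design factor. Each preparation will be assayed at 0, 40 and 55% by volume. Aqueous buffer alone would understate attainable efficiency, because 55% glycerol is expected to increase kcat/KM roughly sevenfold and kcat two- to threefold. The likely cause is a shift toward bidentate cysteamine coordination at the ferrous center. Low percentages offer little benefit and will be omitted.

Mixtures will be equilibrated with air and will contain no sucrose, PEG-200 or bovine serum albumin, which are inhibitory.

After subtracting the corresponding enzyme-free rates, we will fit v = kcat[E][S]/(KM + [S]) separately for each preparation and glycerol level, with [E] restricted to ferrous enzyme. Preparations will be compared only within a level, since pooling would confuse activation with preparation quality.

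Support for the effect is limited, and oxygen consumption need not yield product. We will therefore accept a gain only if hypotaurine confirms it, using diluted samples calibrated at each glycerol level. Every constant will be reported with its glycerol percentage, without extrapolation beyond 55%.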